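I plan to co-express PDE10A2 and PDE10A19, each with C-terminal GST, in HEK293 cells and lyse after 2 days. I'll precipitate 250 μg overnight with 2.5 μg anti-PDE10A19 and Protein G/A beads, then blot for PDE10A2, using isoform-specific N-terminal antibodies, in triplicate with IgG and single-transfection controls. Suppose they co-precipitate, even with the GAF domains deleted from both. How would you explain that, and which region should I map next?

The GAF domains are the main expected dimerisation region of PDE10A, so binding that survives their deletion seems to point to a second interface. However, both constructs still carry GST, which itself forms a stable dimer. Two different GST fusions made in the same cell can pair through their tags, whatever is attached to them.

The amounts favour this route. If the fusions make up roughly 0.1 to 1% of cell protein, their intracellular concentration is around 1 to 10 µM, well above the submicromolar range in which GST dimerises. With equal expression and random pairing, about half the dimers would contain one of each isoform. The 250 µg of lysate would hold roughly 2 to 20 pmol of fusion, against about 17 pmol of antibody, so plenty would be recovered. Dilution and overnight incubation are unlikely to remove such stable dimers. Even a few percent surviving could give a clear band.

Antibody cross-reactivity or sticking to beads could also give a band, but the single-transfection and IgG controls would reveal those. Neither detects tag-mediated pairing, which needs both proteins and the specific antibody, exactly as a real interaction does.

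The likeliest explanation is therefore GST-GST dimerisation, and no further region should be mapped yet. The result does not implicate the catalytic domain or N-termini, nor does it show that the GAF domains are dispensable. Even the full-length interaction, although plausible, is unproven with these constructs. The full-length and GAF-deleted pairs should be repeated untagged, since the isoform-specific antibodies allow this, or with small tags such as HA and FLAG. Co-expressing PDE10A19-GST with an unrelated GST fusion would test the artefact directly. Most likely, the full-length isoforms will still associate without GST while the deleted pair loses most binding, making GAF-B the first region to map. Only binding that survives both changes would justify looking elsewhere.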